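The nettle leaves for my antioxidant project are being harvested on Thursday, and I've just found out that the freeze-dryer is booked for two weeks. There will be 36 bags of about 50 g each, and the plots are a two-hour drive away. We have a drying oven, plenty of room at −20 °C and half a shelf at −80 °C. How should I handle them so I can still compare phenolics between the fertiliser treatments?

I'd freeze everything on Thursday and freeze-dry when the machine is free. Two weeks frozen is fine, whereas oven drying can lose phenolics.

1. Pick leaves of the same age, block by block, so treatment isn't confounded with harvest time.
2. Weigh into labelled freezer bags, flatten and bury in dry ice, keeping the cooler and vehicle ventilated. Failing that, use ice packs and freeze immediately on return.
3. Store at −80 °C, testing the space beforehand with a dummy bag. If it's tight, put a representative 15 g from every bag there and the remainder at −20 °C.
4. Load the dryer with the leaves still frozen, because thawing lets enzymes oxidise phenolics. Spread treatments evenly across runs.
5. Mill, store airtight in the freezer and report per gram of dry weight.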